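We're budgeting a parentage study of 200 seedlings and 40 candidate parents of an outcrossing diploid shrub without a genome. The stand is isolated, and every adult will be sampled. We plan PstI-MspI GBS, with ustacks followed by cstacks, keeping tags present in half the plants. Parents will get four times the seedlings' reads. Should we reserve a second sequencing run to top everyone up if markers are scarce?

Unsampled fathers are the usual worry in parentage work, but a complete census of an isolated stand largely removes it. My concern is that your fallback assumes more input will yield more markers, although a merging program stands between the two. If that program quietly rejects well-supported records, a processing loss looks like a data shortage, and buying more data can make it worse.

Here the merge is cstacks, which can lose most shared tags, especially deeply sequenced ones. Sequencing errors may pile up until a locus seems repetitive, though that isn't established. Your parents would be the most exposed, and you could pay for another run only to have more ambiguous assignments.

Commit that money only after subsampling the first run. Shared tags should climb and level off as reads increase, and a top-up makes sense if they're still climbing or genotypes fall short of about eight reads.

Build the reference for that test with a second round of ustacks. Put all consensus sequences, each uniquely named with its plant, into an artificial FASTQ with constant high qualities, and use `-m 1 -M 2 -N 4`. Keep clusters representing at least 120 distinct plants, and confirm that they include nearly all the shared cstacks tags. Before mapping reads, use blastn to collapse tags with at least 98% identity, so that a heterozygous parent's two alleles land on one reference and show up as a SNP.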